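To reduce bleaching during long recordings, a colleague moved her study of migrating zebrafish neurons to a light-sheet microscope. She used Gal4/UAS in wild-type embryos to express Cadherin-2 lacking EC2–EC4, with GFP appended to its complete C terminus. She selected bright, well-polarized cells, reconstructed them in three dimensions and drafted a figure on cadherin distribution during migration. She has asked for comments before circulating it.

The figure first needs evidence that these cells migrate. Gentle illumination does nothing about an overexpressed, non-adhesive cadherin that still carries its catenin-binding tail. That arrangement resembles a dominant negative, which can immobilize neurons while sparing their polarity. Choosing bright cells favors those most at risk.

She should reclone so that GFP substitutes for the tail, beginning just beyond the few charged residues that follow the membrane span. The signal peptide, prodomain, EC1 and EC5 stay, and EC2–EC4 stay out. The doubly deleted protein can still accompany intact cadherin without stopping the cell.

Since the concern rests on analogy, and tolerance of sustained Gal4 expression is uncertain, she should image the old and new versions beside an ectodomain-deleted dominant negative. For each, she should compare departure, chaining, speed and direction between bright and unlabeled cells. Colocalization and co-immunoprecipitation with differently tagged full-length protein would establish association, and a membrane counterstain would identify surface signal. The reconstructions can then be repeated with the validated reporter.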